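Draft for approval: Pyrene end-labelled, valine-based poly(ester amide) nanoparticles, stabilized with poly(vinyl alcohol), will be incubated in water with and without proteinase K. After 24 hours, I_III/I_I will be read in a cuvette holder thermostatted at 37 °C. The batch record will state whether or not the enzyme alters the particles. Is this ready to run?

Comments: Temperature differences could shift the ratio, but the thermostat prevents them. A lone reading of an indirect signal invites another objection, since a signal that reverses gives one value at two stages. Here the ratio rises from about 0.61 to 0.67–0.69, and can retreat to around 0.65, which can scramble a ranking of rates.

That ambiguity matters only when you need the speed or extent of digestion. Your record asks for yes or no, and both peak and late values lie above the intact one. Proceed as drafted.

1. Incubate 6.5 µg/mL particles at 37 °C, with and without 167 µg/mL enzyme.
2. At 24 hours, excite at 339 nm and calculate I(387 nm)/I(376 nm).
3. Record yes if the treated samples clearly exceed the controls.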